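What does a good positive control prove? In fission yeast, DNA damage adds phosphate to the kinase Chk1, producing a slower band on a blot. Normal Chk1 can shift clearly while a weakly phosphorylated mutant seems unmodified. Concentrating the protein and probing for the phosphate reveals the missed response.

A control therefore vouches only for responses as strong as its own. Anything fainter may be scored as nothing.

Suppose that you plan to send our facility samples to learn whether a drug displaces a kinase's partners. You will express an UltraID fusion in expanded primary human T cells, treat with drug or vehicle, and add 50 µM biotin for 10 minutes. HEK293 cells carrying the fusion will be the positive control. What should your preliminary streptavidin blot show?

Your HEK293 lane, like normal Chk1, represents the strong response. It may look excellent while both T cell lanes show only background, because the standard pulse can fail in these cells. You might then conclude that the drug changes nothing, or that the complex never forms. Competition for biotin from the cells' own enzymes is a proposed, untested explanation.

The yeast problem is solved after lysis, but here we advise making more label beforehand. Start with 500 µM biotin for 16 hours at 37°C, or about 2 hours if the timing of drug action matters. Use an aqueous stock and normal biotin-containing medium, since deprivation is reported to stress T cells. Wash thoroughly before lysis. Submit the drug comparison once vehicle-treated T cells give a signal clearly above their no-added-biotin lane and a pattern different from GFP-UltraID.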